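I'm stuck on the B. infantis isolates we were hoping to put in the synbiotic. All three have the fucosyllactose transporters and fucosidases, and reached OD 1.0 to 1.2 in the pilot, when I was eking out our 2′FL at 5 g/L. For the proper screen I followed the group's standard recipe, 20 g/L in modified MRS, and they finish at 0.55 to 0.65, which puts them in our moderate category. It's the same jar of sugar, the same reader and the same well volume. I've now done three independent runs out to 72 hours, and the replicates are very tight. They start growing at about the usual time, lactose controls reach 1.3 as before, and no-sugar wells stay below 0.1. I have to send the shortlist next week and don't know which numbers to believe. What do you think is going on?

Both results are probably real. B. infantis yield can peak and then fall as 2′FL rises, so 20 g/L is likely understating your isolates. The mechanism is unknown. Four times the powder brings more osmotic load and four times any residual acid, salt or solvent. Simple acid buildup fits poorly, since it should level the yield off rather than halve it.

Run 2, 5, 8, 10, 15 and 20 g/L side by side in one batch of base, alongside lactose with and without 20 g/L 2′FL, and another supplier's 2′FL if possible. Measure starting and final pH. Suppressed growth on lactose indicates inhibition, and rescue by another source implicates your jar. If pH differs, adjust or buffer it. Read frequently for 72 hours, since growth can pause and resume. Resuspend the wells, because clumping or lysis after an early peak could also lower endpoints.

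Keep all three on the shortlist, reporting each OD with its concentration. Grade each near its own peak, and titrate any other weak or moderate isolates before dropping them.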